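Compare disease genes with random genes, and you might conclude that disease explains their unusual network connections. But they cluster in biological functions that have unusual connections anyway, so the comparison usually exaggerates. Controls must be matched for function. In general, a grouping gets credit for whatever else its members happen to share.

Carry that thought into face perception.

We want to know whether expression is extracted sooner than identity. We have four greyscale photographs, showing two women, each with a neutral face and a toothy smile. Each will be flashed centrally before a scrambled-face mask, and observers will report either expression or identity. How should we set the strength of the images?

Two groupings of a small set are being compared, and one may coincide with an incidental trait that raises its score. What function is to the genes, visibility may be to these photographs. Bright teeth could survive a mask that erases neutral faces. Observers who see nothing could then say "neutral" and profit, while learning nothing about identity. Expression would appear to have a head start. We can't know that this mask acts that way until we measure it.

Using the same photographs in both tasks is no protection, and neither is calibrating average accuracy. Set the images by present/absent detection. Mix them with an equal number of blanks, across delays from chance to ceiling, and find each observer's d′ for each photograph. Adjust individual contrasts until detection agrees at the middle delays, which should make seeing nothing uninformative. Retest, then use those contrasts in both tasks.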